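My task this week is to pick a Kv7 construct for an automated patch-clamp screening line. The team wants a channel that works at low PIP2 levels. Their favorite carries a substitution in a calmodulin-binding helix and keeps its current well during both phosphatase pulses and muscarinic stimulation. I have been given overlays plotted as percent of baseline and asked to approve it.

Percent of baseline catches my eye, because it conceals how much current there was. This construct might respond slowly to both challenges yet be starved of PIP2 at rest.

I will compare it with wild type at +40 mV, using matched transfections with and without PIP5K, and divide mean supplemented density by mean basal density. Low starting current, a larger ratio and full rescue would indicate that it needs more lipid, and I would decline it. Decay and recovery go down as kinetics only. Such cases are sparsely documented, so I will cross-check using diC8-PIP2 on excised patches.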